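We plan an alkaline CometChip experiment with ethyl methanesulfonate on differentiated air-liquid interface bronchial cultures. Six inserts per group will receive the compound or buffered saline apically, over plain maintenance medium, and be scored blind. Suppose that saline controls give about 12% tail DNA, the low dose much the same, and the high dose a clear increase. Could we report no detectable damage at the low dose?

With a null result, I first ask whether the control was itself pushed towards the outcome, leaving a small effect nowhere to show. That happens in this tissue when bulky adducts are measured using the standard repair inhibitors, 1 mM hydroxyurea and 10 µM cytarabine. They raise control damage, which is why such work starts fourfold lower.

For that to affect you, the inhibitors would have to be present, and your medium contains none. Ethyl methanesulfonate is detectable without them, and 12% would be an ordinary background for these cultures.

So yes, read the result in the usual way. Report that the low dose produced no detectable increase in tail DNA under these conditions, and give the difference from saline with its confidence interval.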